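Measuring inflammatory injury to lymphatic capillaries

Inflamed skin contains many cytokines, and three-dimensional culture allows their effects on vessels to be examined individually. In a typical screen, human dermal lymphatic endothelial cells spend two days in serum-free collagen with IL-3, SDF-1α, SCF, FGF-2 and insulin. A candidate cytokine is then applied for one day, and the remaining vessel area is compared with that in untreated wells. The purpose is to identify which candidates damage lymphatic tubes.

An injury assay needs sound tubes to begin with. These five factors provide them for blood endothelium, whereas lymphatic cells largely produce cords that seem to fragment even without a challenge.

Build the baseline by adding four compounds directly after gelation. Forskolin at 10 µM and IBMX at 100 µM elevate cyclic AMP, SB239063 at 10 µM blocks p38, and tubacin at 10 µM blocks HDAC6. With the five factors, they generate branched, lumen-bearing networks in two to three days, in the absence of VEGF-C and phorbol ester. At 48 hours, deliver each candidate in fresh medium containing all factors and compounds. Fix at 72 hours. A mixture of 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin serves as the positive control.

The same compounds can conceal injury. Retest an apparently harmless cytokine after withdrawing them at 48 hours, using unstimulated wells that undergo the same withdrawal. Because the system rests on mainly qualitative work from one laboratory, first verify its lumens against factors-only cultures by CD31 confocal imaging.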